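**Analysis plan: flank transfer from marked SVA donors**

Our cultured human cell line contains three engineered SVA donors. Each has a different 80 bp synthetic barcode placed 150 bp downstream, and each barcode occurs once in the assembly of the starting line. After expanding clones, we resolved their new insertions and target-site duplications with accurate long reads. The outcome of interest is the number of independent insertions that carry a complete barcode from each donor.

We will use conventional calling, with a 30 bp minimum and a unique alignment to the starting assembly.

These filters undercount in surveys of all natural transductions. There, a segment may be only about 9 bp of the parent's target-site duplication, or may match sibling copies already in the reference. Neither affects our outcome. Any qualifying insertion contains a whole 80 bp barcode, and each barcode has only one reference location. Searching for short parental matches or sorting through competing hits would therefore add no events.

1. We will align each insertion to the donor SVA sequences and extract the additional 3′ sequence, trimming poly(A).
2. We will map segments of at least 30 bp and retain unique alignments spanning a complete barcode.
3. We will assign each insertion to that barcode's donor. Insertions with identical junctions in related clones will count once, because they probably represent one event.
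4. We will tabulate counts by donor and clone, describing them as barcode-carrying transductions.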